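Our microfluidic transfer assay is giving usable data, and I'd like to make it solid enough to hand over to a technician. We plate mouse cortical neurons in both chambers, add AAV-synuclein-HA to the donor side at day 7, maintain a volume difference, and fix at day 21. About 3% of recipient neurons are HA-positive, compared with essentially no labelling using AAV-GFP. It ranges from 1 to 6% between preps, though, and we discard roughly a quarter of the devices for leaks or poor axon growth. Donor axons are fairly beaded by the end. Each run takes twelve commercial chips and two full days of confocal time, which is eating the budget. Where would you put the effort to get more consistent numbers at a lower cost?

I'd first check that the 3% is protein transfer. Beaded donor axons may be releasing AAV that transduces recipients, and healthy GFP cultures don't control for that. Varying damage could also explain your spread.

1. Spend one run on HA staining plus RNAscope for the vector transcript, with donors as the positive control. Transcript in HA-positive recipients points to vector transfer. Include AAV-GFP donors injured by axotomy, and synuclein-HA donors co-transduced with nuclear GFP.
2. Reduce the beading by trying threefold and tenfold less virus and fixing at day 14 to 17. Wash out the inoculum after a day. If transfer vanishes while donor expression stays strong, suspect damage.
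3. Cut confocal time with automated 20x widefield imaging and a fixed CellProfiler pipeline, counting HA within MAP2-positive somata. Validate it against one existing confocal run.
4. Reject leaky or poorly connected chips before adding virus. Clean, dry bonding surfaces and humidified dishes reduce losses.
5. Give the technician one aliquoted virus lot, fixed plating densities and written limits for beading, and treat each prep as one replicate.

Casting your own PDMS devices pays off if you'll run this for months. If recipients do contain vector RNA, switch to loading donors with labelled fibrils before handing over, accepting that this measures a somewhat different process.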